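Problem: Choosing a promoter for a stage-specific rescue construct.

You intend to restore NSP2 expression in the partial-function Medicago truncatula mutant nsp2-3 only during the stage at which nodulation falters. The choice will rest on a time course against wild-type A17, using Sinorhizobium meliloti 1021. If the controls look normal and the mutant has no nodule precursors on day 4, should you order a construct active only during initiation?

Diagnosis: That time course is too narrow a basis for the order. The early lag of nsp2-3 occurs with 1021 but is not visible with Sinorhizobium medicae WSM419. With WSM419, the tubes that carry bacteria into the root are often abnormal, and day-18 nodules are short and mostly white. A construct aimed only at initiation could miss those defects. Normal controls offer no reassurance, since A17 develops on the same timetable with both bacteria.

Remedy: Double the planting and inoculate five-day-old mutant and A17 seedlings with each strain separately, at an OD600 of 0.1. Stage the roots microscopically on days 4 and 10, counting precursors and nodules. For each strain, work out how far the mutant trails its own control. Follow all groups through at least day 18 to see whether missing nodules eventually form and whether they turn pink, as nitrogen-fixing nodules do.

Next action: Tabulate the defects by strain. Choose the promoter for the defect you want to rescue, and test the construct with a strain that reveals that defect.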